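Reading quickly, I would call every slow quadruplex band multistranded, and overcount. These guanine-rich DNA folds move through native gels partly according to their loop arrangement, so one folded strand can lag alongside assemblies of several.

Likewise, the enzyme SOD1 fused to green fluorescent protein runs so near a mouse cell's own SOD1 on activity gels that it gets credit for both. Neither gel position belongs to just one molecule.

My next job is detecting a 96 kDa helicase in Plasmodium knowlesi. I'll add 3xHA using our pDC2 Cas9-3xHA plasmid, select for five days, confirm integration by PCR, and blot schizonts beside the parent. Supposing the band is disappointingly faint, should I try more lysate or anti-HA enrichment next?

Either way, position would be my only identification, and anything travelling there would be boosted too. My counterpart of the mouse enzyme could come from Cas9. In P. falciparum, tagged Cas9 can outlast brief selection, giving bands near 168 and 95 kDa, the latter presumably a fragment. The parent lacks both, so I could claim expression falsely.

In P. knowlesi this is only a suspicion, so next I'll run a longer gel, adding stage-matched parasites whose only HA protein is the same Cas9. That lane must show the 168 kDa band. I'll pursue my faint band if both controls lack it. If it overlaps a control band, I'll retag or use a verified Cas9-free clone.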